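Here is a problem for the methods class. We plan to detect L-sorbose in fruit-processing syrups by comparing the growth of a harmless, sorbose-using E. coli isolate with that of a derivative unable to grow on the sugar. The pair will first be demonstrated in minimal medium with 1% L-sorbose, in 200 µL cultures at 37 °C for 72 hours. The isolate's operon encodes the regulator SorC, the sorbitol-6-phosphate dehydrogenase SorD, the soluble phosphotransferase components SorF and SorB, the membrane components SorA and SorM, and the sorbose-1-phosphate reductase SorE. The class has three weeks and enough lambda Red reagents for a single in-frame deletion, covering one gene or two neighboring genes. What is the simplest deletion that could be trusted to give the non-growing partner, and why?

My first thought is to delete sorA and sorM together, since a sugar that cannot enter cannot feed the cell. But that removes only the dedicated entrance. L-sorbose resembles fructose, and the fructose and glucose phosphotransferase systems are not perfectly selective. At 1% sugar, even low-affinity uptake could be appreciable, and 72 hours leaves time for slow growth or adaptation. Any sorbose-1-phosphate formed would meet an intact downstream pathway, so I cannot trust that deletion.

Deleting sorF and sorB looks weaker still, because the related mannose system may supply the missing phosphoryl transfer. SorD also has a substitute, the sorbitol operon's SrlD, which catalyzes the same reaction. Removing SorC should prevent induction, but it both represses and activates, and basal expression or a promoter mutation could restore use of the intact enzymes.

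That leaves SorE. Whichever phosphotransferase admits the sugar, the resulting sorbose-1-phosphate must be reduced to sorbitol-6-phosphate, and I know of no effective substitute in E. coli. Higher sugar concentrations should therefore not overcome this block. An in-frame deletion also makes polarity a minor concern, and removing a neighbor adds little.

Could blocking the pathway there backfire? The mutant would still import sorbose and might accumulate an inhibitory sugar phosphate. With sorbose as the sole carbon source, that only reinforces the desired phenotype, and suppressors that stop uptake still could not grow. In syrup, however, more sorbose might mean less mutant growth on the other sugars, so the difference between strains need not be proportional to sorbose content.

I would make an in-frame deletion of sorE alone, which fits comfortably within three weeks. I expect the parent to grow and the mutant to stay at its no-carbon baseline through 72 hours. I am fairly confident, although an uncharacterized isolate could carry another reductase. Before interpreting syrup results, I would run both strains in syrup spiked with known amounts of sorbose.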